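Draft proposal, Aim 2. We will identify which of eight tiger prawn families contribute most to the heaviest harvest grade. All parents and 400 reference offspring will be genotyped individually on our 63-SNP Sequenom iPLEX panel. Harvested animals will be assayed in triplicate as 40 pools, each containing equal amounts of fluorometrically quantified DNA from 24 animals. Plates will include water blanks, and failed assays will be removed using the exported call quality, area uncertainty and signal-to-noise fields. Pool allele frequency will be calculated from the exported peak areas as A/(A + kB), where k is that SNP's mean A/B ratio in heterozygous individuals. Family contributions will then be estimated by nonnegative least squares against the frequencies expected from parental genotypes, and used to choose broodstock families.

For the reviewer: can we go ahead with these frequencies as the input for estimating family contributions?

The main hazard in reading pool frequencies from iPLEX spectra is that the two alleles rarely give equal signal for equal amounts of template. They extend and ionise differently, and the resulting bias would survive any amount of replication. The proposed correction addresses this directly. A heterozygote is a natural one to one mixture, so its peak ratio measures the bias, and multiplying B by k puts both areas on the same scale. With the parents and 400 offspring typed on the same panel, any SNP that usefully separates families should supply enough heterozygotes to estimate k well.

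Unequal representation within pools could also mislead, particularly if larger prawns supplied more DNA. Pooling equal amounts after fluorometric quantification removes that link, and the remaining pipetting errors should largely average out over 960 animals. Would a sample containing only A actually read as one, though? The software measures an area at the B position regardless, and any background there counts as allele. If that area is a tenth of the true peak and k is near one, the sample reads about 0.91. Rescaling B cannot remove an added signal, triplicates would repeat it, and filtering out failed assays leaves it in those that pass. Pools could therefore appear to hold alleles they lack, shifting estimated contributions towards the wrong families.

I recommend revising the frequency calculation before going ahead. The individually typed homozygotes show where each SNP's scale really ends, just as the heterozygotes show its midpoint. Pool readings should be interpolated between those three genotype means, set to zero, one half and one, with anything beyond the ends clamped. Where a homozygote class is too scarce to estimate, use that SNP only for pools lying between the two measured means. This needs no extra genotyping, and the least squares step can then proceed as planned.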